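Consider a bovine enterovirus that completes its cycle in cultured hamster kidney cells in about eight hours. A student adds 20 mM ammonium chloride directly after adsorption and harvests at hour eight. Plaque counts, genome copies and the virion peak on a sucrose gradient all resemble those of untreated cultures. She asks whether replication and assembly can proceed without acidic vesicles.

Such data can arise either because acidity is unnecessary or because prolonged exposure conceals a sensitive stage. The same dose, first given during exponential growth, can sharply depress all three readouts. How often this happens is unknown, so she must test it. She should start the drug in separate cultures hourly from adsorption to plateau, match medium changes in controls, harvest together and calculate log10(treated/control) for each start. Strongly negative values reveal a drug-sensitive window. Acidification can be called dispensable only if every addition is harmless while the vesicles are demonstrably neutralized.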